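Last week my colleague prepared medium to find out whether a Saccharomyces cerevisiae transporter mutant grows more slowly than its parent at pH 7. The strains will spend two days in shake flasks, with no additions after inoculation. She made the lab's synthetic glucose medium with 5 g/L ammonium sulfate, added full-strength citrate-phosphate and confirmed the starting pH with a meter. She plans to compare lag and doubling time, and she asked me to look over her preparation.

That much buffer will hold the pH, but it will also distort her growth curves. At neutrality, even about 35 mM citrate-phosphate causes a long lag. Simply diluting it lets ammonium consumption acidify the flasks, while switching entirely to urea can markedly slow growth and pushes pH upward.

She should supply both nitrogen sources, so that their effects largely cancel and very little buffer is needed. Each liter takes 2.5 g ammonium sulfate, 2.5 g urea, 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 20 g glucose and her drop-out supplement. It also takes 16.5 mL of 1 M Na₂HPO₄ and 1.8 mL of 1 M citric acid. She should adjust to pH 7.0 with either stock and filter-sterilize, since heat decomposes urea.

She can expect normal growth and a fall of up to about half a pH unit over two days. Few strains have been checked, so she should first compare lag, growth rate and final density against ordinary unbuffered medium, measuring supernatant pH at the start, midway and at harvest.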